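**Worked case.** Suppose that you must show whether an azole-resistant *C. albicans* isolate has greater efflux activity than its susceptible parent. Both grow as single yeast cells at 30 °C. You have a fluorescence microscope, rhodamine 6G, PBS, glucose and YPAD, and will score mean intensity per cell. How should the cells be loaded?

Hyphae would complicate scoring, but both strains grow as yeast. The remaining choice is the medium, which can determine whether a probe accumulates at all. Trouble arises when conditions suited to one molecule are applied to another. Coumarin-tagged azoles, for example, leave even susceptible cells dark in buffer, probably because they need growth, and over long exposures their drug activity can increase their own uptake.

Here, however, the probe is rhodamine itself, the molecule for which starvation loading works. Use the standard method. Starve both strains in PBS and load with 10 µM rhodamine for two hours, which should label both. Then wash away the free dye, resuspend in PBS with 2% glucose and follow the fluorescence. Faster loss from the resistant isolate indicates greater efflux.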